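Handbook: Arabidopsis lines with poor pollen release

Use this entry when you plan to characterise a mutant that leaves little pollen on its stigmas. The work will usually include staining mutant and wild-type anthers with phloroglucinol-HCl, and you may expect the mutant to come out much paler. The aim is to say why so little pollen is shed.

The usual inference is that pale anthers lack lignin and cannot open, but the stain reports neither opening nor pollen health. In cand1-3, nearly unstained anthers keep roughly normal lignin autofluorescence and open normally, while most grains abort. Other lines need checking for this.

1. Sample at least three plants each of mutant and wild type, so that one poor plant cannot decide the diagnosis.
2. Section anthers at stages 11, 12 and 13 and stain with toluidine blue. Pollen numbers can look normal at 11 and drop later.
3. Judge opening at stage 13. The septum normally opens at 12 and the stomium at 13, and fresh flowers can contain either stage.
4. Apply Alexander stain to intact anthers, which lets you see the unshed grains. Aborted ones are green and collapsed.
5. Assign the cause from both observations. Open anthers with aborted grains indicate abortion, closed ones with purple grains indicate failed dehiscence, and closed ones with aborted grains indicate both.

Record that diagnosis, and enter the pale stain separately as altered lignin content or composition.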